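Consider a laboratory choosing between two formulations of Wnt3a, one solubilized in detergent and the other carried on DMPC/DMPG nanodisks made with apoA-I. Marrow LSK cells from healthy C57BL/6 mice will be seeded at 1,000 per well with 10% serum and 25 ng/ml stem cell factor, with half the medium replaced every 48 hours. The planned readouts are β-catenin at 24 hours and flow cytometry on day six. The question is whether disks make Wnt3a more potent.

The formulations differ in more than how they present Wnt3a. Under these conditions, expect disks alone to yield more total cells and more LSK cells than buffer, even if β-catenin appears unchanged. Suppression by HDL in fat-fed mice or LDL-treated cultures is a poor guide here, because it may reflect the reversal of a cholesterol stimulus.

1. Add buffer wells and empty-disk wells. Give the latter the same DMPC/DMPG ratio, lipid dose, apoA-I dose, and feeds as the Wnt3a disks. Match the whole preparation, which may include unloaded particles.
2. Give each formulation a control with matching detergent.
3. Report viable totals and absolute LSK numbers, obtained by multiplying each total by its LSK fraction.
4. Within each independent experiment, divide empty by buffer for the carrier's effect, and loaded by empty for Wnt3a's added effect. Keep comparisons paired across experiments.

If loaded disks beat soluble Wnt3a but merely equal empty disks, the counts do not show improved potency. The carrier effect has not been widely replicated, so establish its size with a six-day titration.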